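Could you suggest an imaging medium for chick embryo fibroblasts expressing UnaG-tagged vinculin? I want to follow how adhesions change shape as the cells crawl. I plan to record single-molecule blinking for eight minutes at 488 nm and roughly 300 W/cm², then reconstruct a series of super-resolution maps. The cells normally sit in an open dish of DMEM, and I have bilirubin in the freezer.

Remove the oxygen enzymatically and supply bilirubin with it. Use phenol-red-free, high-glucose DMEM containing 75 mM HEPES at pH 8, 2% w/v glucose, 560 µg/mL glucose oxidase, 400 µg/mL catalase and 300–1000 nM bilirubin.

An aerated dish looks kinder, but it costs photons, because UnaG goes dark mainly through photo-oxidation of its bilirubin. With glucose oxidase, the isolated protein switches off about five times more slowly, and molecules in fixed cells are brighter. The gain in live cells isn't established. Blinking continues as the protein binds fresh bilirubin.

Crawling matters here too. Prolonged light at your intensity immobilizes unprotected Cos7 cells, whereas in this medium they survive over three hours after up to 15 minutes of it. Don't assume that chick cells get the same protection, or that survivors crawl normally. Follow movement, shape and viability after your eight minutes, beside unlit cells in this medium and in ordinary DMEM.

Unless your fibroblasts tolerate it poorly or the adhesion behavior you study needs oxygen, record in the enzyme medium.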